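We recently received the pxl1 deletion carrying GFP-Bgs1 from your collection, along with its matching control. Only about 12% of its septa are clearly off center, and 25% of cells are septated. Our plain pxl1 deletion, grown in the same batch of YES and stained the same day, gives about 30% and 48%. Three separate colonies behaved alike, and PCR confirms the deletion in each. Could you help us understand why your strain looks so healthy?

The most likely reason is the GFP-Bgs1 allele itself, which partly suppresses the ring sliding and septation defects of pxl1Δ. Your plain deletion's numbers are typical. Without Pxl1, rings slide until Bgs1 starts laying down primary septum, so a more stable or active tagged enzyme might anchor them sooner, although that mechanism is unproven. The matching control can't reveal this, because its septa are already centered.

Your side-by-side comparison makes medium and staining unlikely causes, but three colonies from one stock would all share a spontaneous suppressor. That is the next possibility, because healthier variants readily overtake a slow cytokinesis mutant during passaging. The third is a background difference between our labs, including an aggravating mutation in your plain deletion.

The most informative test is to cross our strain to your wild type and dissect about 20 tetrads. Score several deletion and pxl1+ segregants with and without GFP-Bgs1, counting at least 200 septa each. If mildness among the deletions always follows GFP, as I expect, the allele or something linked to it is responsible. If both classes contain mild and severe clones, there is an unlinked modifier. If all are mild, backcross your own deletion and check ours for a surviving copy of pxl1 with primers inside the ORF, since junction PCR alone would miss one. Check the full genotype before crossing, because some GFP-Bgs1 strains have the fusion at leu1 and the native gene deleted, so you would need to follow both loci.

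Alternatively, express pxl1 from its own promoter in your plain deletion to confirm full rescue, while crossing that deletion to our GFP-Bgs1 control to make fresh strains. Pick small colonies as well as large ones, and freeze them immediately to avoid selecting suppressors.

Meanwhile, use the untagged deletion with Calcofluor for quantifying phenotypes. To film sliding, leave Bgs1 untagged and use a ring marker or Ags1-GFP, checked against the plain deletion. Avoid Cdc15-GFP, which is lethal with pxl1Δ. If you report data from our strain, name the background and say that it probably underestimates Pxl1's contribution. If a spontaneous suppressor is responsible, use the rebuilt strains, and sequence mild and severe siblings if you want to identify it. Thank you for alerting us.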